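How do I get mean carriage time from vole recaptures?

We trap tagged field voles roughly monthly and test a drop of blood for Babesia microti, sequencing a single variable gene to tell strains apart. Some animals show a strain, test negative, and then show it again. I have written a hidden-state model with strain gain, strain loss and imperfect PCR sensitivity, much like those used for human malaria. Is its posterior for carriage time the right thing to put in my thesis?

Best answer: It is, subject to normal model checking. The malaria case that needs special handling is Plasmodium vivax, where dormant liver forms can restart an infection under the same genetic label. Given that option, a model often reads lengthy carriage as repeated short bouts, and both bout length and time to relapse end up too low.

You are studying Babesia microti, which goes straight into red cells and has no liver reservoir. Your positive, negative, positive sequence therefore means either that PCR missed ongoing carriage or that another tick delivered the same strain. Your model already weighs those two explanations.

Use the actual number of days between captures, and code an uncaught vole as unobserved for that session. Do not count an animal's disappearance as clearance. With a constant loss rate r, calculate 1/r for each posterior draw, then give the median and the 2.5th and 97.5th percentiles. Look at how many apparent losses support r, because if few voles clear, the prior will drive the upper limit. No adjustment for relapse is needed.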